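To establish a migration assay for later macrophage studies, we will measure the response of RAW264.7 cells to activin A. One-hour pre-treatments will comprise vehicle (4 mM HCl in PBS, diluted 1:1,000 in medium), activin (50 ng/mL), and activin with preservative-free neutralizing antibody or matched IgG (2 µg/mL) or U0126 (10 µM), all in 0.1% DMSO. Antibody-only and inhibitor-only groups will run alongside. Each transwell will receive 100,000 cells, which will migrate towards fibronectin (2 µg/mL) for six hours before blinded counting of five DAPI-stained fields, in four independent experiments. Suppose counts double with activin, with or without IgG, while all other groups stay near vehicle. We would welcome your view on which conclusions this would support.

A transwell count depends on how many viable cells are loaded and what fraction of them cross the membrane. Here, cells are treated first and then offered the same fibronectin cue, so the assay measures how treatment changes their readiness to migrate. Seven hours of treatment and migration is too short for proliferation to double a RAW264.7 population.

Could differences in survival produce the pattern instead? For activin to double the count by keeping cells alive, about half the vehicle cells would have to die within those hours. The vehicle contributes only 4 µM HCl to a medium buffered at millimolar concentrations, and 0.1% DMSO is well tolerated and shared by every group. Neither is a credible cause of such a loss. If the antibody or U0126 cancelled the response by killing half the cells, it should also lower counts when given alone, yet both of those groups stay near vehicle. The antibody is also free of preservative, and the same amount of IgG leaves the response intact. Cell death therefore does not reasonably explain the result.

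The findings would support three conclusions, provided the doubling is consistent across the four experiments, which are the units of replication. First, pre-treatment with 50 ng/mL activin A increases RAW264.7 migration towards fibronectin about twofold. Second, the effect is due to activin itself, since the neutralizing antibody removes it and matched IgG does not. Third, the increase is blocked by U0126, which supports a requirement for MEK–ERK signalling, while basal migration is largely unaffected by the inhibitor.

Because the cells were pre-treated with activin and not offered a gradient of it, describe the effect as activin-stimulated migration towards fibronectin. The assay would be a sound basis for the planned macrophage studies.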